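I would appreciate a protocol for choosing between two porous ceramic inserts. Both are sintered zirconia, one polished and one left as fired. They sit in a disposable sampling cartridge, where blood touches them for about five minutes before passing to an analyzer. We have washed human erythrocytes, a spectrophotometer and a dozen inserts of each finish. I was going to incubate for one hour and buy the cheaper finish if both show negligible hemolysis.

Your hour is sufficient. I would add a 24-hour arm with separate controls for a resorbable implant ceramic, because continuing dissolution and ion exchange can bring damage that an early measurement misses. Zirconia is practically unreactive under your conditions, and the blood leaves after five minutes. Your test already lasts twelve times as long as the real exposure.

1. Place three inserts of each finish in individual tubes, using the same ratio of ceramic to 1% erythrocyte suspension.
2. Prepare a saline negative, a water-lysed positive, and inserts in buffer alone as blanks.
3. Warm everything at 37 °C for an hour, remove the cells by centrifugation, and spin the liquid once more.
4. Record A541 − A700 and correct for the blank.
5. Divide the sample's excess over the negative by the positive's excess over the negative, and multiply by 100.

If the controls behave and both finishes fall below 2%, choose the cheaper one. Check the assembled cartridge as you normally would, since flow can damage cells independently of the material.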